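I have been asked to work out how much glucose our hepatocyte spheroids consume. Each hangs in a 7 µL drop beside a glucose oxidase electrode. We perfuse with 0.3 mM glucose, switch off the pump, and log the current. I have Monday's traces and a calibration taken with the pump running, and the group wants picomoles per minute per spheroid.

Before dividing by that slope, I should remember that the electrode senses hydrogen peroxide. Without flow, peroxide may linger and hide consumption. Some rigs barely suffer, so I will test ours with an enzyme-free electrode and spheroid-free drops.

If peroxide contributes substantially, I need hours of background-subtracted current, multiplied by V/V0, the fraction of volume left after evaporation. I will fit a·exp(−kP·t) + c·exp(−kt), measuring clearance, kP, separately with peroxide alone. Subtracting the enzyme's rate constant from k, then multiplying by the starting glucose amount, gives initial uptake. That inference is unvalidated, so I will also assay harvested drops.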